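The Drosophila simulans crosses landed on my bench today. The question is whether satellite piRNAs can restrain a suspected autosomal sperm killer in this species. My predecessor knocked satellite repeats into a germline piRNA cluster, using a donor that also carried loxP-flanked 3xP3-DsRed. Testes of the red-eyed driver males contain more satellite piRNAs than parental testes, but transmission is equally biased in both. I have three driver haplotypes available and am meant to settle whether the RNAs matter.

Those males still have fluorescent eyes, which means a strong euchromatic promoter is sitting inside a heterochromatic cluster. It could alter transcript production or routing so that the RNAs appear in libraries without doing their job. Deeper sequencing and larger crosses would both miss that. The evidence is limited to a single construct and site, with no tested mechanism, but checking costs only a few generations.

1. Above all, I need to remove DsRed. I will introduce Cre, pick marker-negative chromosomes, breed Cre out, and verify marker loss and repeat retention by PCR. If no Cre source is available, I will edit the cassette out.

2. I will put the parental, marked, and excised chromosomes into a matched background, with the excised allele as the real test. Testis libraries from each assayed genotype will show satellite RNAs and host cluster output. An empty, unmarked insertion will control for changes in the latter.

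3. I will score at least ten males per genotype. For each male with D driver and N non-driver offspring, corrected transmission is D/(D + wN). Here w is the driver to non-driver ratio from heterozygous mothers, in which sperm killing cannot operate.

4. I will try raising the RNAs from the native satellite. Kipferl knockout is a candidate, but its effect on testis piRNAs is unsettled even in D. melanogaster. It counts only once replicated small RNA sequencing shows an increase in testes of my genotype. RT-qPCR or ovary data will not do. Because other repeats respond too, it cannot stand alone.

5. I will test all three haplotypes, asking whether each depletes the RNAs relative to a non-driver with matched repeat copy number. One that does not may be indifferent to extra RNAs.

If drive weakens only after excision and the native manipulation agrees, the marker probably hid the effect. If the excised allele raises the RNAs and changes nothing, my negative conclusion covers only that dose and those haplotypes.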